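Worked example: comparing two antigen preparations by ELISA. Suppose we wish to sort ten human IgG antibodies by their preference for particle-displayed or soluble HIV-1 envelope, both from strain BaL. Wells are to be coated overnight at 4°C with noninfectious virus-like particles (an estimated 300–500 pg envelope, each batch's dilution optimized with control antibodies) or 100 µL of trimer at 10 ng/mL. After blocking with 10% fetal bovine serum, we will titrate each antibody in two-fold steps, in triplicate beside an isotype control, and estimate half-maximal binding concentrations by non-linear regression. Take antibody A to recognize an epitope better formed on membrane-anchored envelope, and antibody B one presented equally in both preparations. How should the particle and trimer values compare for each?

The half-maximal concentration mainly reflects how tightly an antibody binds the epitopes available to it, with a lower value meaning tighter binding. The amount of antigen mainly sets the height of the plateau. Each trimer well receives 1 ng, against 0.3–0.5 ng of envelope in a particle well. Even if all the trimer stuck, it would supply only roughly 0.07 nM of binding sites in 100 µL, too little to deplete an antibody with a midpoint in the nanomolar range. Fitting each curve to its own plateau therefore handles the modest difference in loading.

We should ask whether particles might favor every antibody through avidity. This would require both arms of an IgG to engage envelope routinely on particles but not on the trimer plate. The arms span only about 15 nm, and HIV envelope is typically sparse on particles. As a rough illustration, ten to twenty spikes on a particle 120 nm across would lie about 50–70 nm apart if evenly spread. Occasional close pairs may be bridged, but most spikes are out of reach of one another. Bridging within a single trimer is geometrically unfavorable for most antibodies and would not be unique to particles anyway. Nothing here suggests an unusually dense display, so a general avidity boost is unlikely to be large enough to upset the sorting.

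The comparison should therefore follow the epitopes. Antibody A will reach half-maximal binding at a lower concentration on particles than on soluble trimer, giving a trimer-to-particle ratio clearly above one. If its epitope is very poorly formed on the trimer, that curve may never plateau, and its midpoint should be reported as a lower bound. Antibody B will give similar half-maximal concentrations on both preparations, with a ratio near one, even if its maximum signals differ.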